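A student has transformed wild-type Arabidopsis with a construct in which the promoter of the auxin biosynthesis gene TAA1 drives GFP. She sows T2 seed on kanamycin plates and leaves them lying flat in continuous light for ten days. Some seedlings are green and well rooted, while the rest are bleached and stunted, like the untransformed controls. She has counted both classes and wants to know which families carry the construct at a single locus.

Flat, continuously lit plates are a concern when roots must reveal a weak auxin shortage, which shows better after three dark days and four light days on vertical plates. These seedlings, however, have a wild-type background and are being scored for kanamycin resistance, so the existing counts will serve. For each family, calculate the counts expected from three resistant seedlings to one sensitive, and sum (observed − expected)²/expected over both classes. Keep families scoring below 3.84 as consistent with one locus, provided the counts also exclude 15:1.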